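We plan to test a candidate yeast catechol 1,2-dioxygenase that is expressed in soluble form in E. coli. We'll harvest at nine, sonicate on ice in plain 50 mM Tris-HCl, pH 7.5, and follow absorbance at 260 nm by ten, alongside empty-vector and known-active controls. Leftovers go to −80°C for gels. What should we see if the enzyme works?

Background absorbance from the host is the usual worry, but your empty-vector control covers that. I looked harder at the cold handling, since material kept for later can lose what you want to measure. Oily carotenoid pigments, for example, give dwindling signals in a chilled sample tray, probably because they crystallise.

For a yeast dioxygenase, freezing can destroy activity, and a day in the fridge can halve it in crude extract. Another preservative measure, Roche cOmplete EDTA-free protease inhibitor, can almost abolish it for unknown reasons. A negative obtained in those ways would need retesting.

Your lysate, though, is an hour old, unfrozen and made in Tris alone, which is just how this assay works well. Go ahead with 0.5 mM catechol at 20–25°C, subtract the empty-vector rate, and expect a working enzyme to give a steady initial rise.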